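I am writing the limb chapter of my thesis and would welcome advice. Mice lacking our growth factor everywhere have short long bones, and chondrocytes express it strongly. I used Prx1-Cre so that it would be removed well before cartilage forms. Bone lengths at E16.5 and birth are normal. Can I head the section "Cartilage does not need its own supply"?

That heading could dismiss a real requirement, because chondrocytes that escaped deletion may be supplying the rest. Starting early does not make a driver complete. Quantify the floxed exon in chondrocytes during bone growth, then repeat with Col2a1-Cre and Cre-only controls. Although it acts later, it could reveal something Prx1-Cre missed. Labs have had mixed outcomes, so measure deletion in both crosses. Until you demonstrate near-complete loss, use "No shortening was detected in Prx1-Cre mutants at E16.5 or birth," and explain that a cartilage requirement remains possible.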